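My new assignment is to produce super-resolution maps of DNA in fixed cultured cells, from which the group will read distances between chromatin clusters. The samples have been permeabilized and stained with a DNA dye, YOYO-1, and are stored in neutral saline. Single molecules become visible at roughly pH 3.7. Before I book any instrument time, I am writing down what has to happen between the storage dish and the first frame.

What I must control is how quickly the pH falls. If I pour on acid, I should expect nuclei to drop to around 60% of their volume in ten minutes, pulling the clusters together. Neither formaldehyde nor leaving out salt prevents this. A descent lasting hours preserves the spacing much better and gives cleaner flashes. I will therefore let glucose oxidase (0.5 mg/ml) make the acid on the sealed sample, in newly mixed PBS with catalase (40 µg/ml) and glucose (10%). That means allowing three to five hours, with a spare preparation for pH readings.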